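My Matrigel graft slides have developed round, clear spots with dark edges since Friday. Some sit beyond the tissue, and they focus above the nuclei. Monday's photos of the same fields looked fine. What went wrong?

Those are almost certainly air bubbles under the coverslip, since they sit above the section and beyond the tissue. Usually the mountant was too sparse or thin and shrank as it dried, or an aqueous mount wasn't sealed. Your grafts should be fine.

- For resin mounts, soak in xylene until the coverslip slides off, rinse in fresh xylene and remount with more medium.
- For aqueous mounts, soak in PBS, remount and seal the edges. Keep Oil Red O slides away from xylene.

Wipe the coverslip first to exclude surface droplets, and remount one slide as a test. If it looks milky, take resin-mounted sections back through fresh absolute ethanol and xylene. Dry them flat for a day or two, and use Monday's photos for scoring meanwhile.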